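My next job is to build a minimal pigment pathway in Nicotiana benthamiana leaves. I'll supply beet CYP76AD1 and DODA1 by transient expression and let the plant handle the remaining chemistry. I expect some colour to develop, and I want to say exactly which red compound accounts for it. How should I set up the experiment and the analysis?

The natural first move is to find m/z 551.1, check for a maximum at 538 nm, and write down betanin. Here I would pass both checks and still be wrong. When this plant is left to add the sugar, the main betacyanin is gomphrenin I, the 6-O-glucoside of betanidin. Betanin, the 5-O-glucoside, reaches trace levels at most, and the two share those readings.

A host enzyme probably puts the glucose at position 6. Whether it acts on betanidin or earlier, on cyclo-DOPA, makes no difference to my plan. What I need above all is a retention time comparison, so my first step is to obtain standards of both isomers.

Next I'll prepare two infiltration mixes, with every gene under 35S and the Agrobacterium cultures diluted to OD600 0.2. One gets the beet pair. The other also gets Db5GT, the betanidin 5-O-glucosyltransferase, which will show me what betanin production looks like in the same tissue.

I'll extract both sets of leaves and run them in one session with the standards. The column will be RP18, the flow 0.6 ml/min, and the gradient 2–22% acetonitrile in 0.1% formic acid over 20 minutes.

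Then I'll read retention time, mass and absorbance together. The control should show betanin as its main betacyanin, usually alone. The two-gene extract should show a much smaller peak that lines up with gomphrenin I, along with a variable share of betaxanthins.

If my two-gene peak lines up with betanin instead, I'll make sure that the standards really separate on my column before believing it.

I'll name the product from that comparison, and whenever I need betanin itself, I'll put Db5GT in the mix.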